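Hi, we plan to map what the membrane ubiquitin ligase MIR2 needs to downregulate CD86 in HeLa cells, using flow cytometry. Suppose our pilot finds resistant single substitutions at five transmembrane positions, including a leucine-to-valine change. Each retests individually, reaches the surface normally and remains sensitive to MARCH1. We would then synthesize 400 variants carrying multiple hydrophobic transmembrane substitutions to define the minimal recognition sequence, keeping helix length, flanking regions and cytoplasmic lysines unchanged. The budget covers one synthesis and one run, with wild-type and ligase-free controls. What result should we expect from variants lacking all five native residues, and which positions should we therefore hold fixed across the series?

We are tempted to expect complete resistance and fix all five positions. That requires the resistance to be real, to be specific to MIR2, and to result from losing a side chain that MIR2 needs. Individual retesting deals with screening noise. Normal surface expression and MARCH1 sensitivity argue against misfolding, mistrafficking or a general inability to be ubiquitinated and removed.

But every substitution both removes one residue and introduces another, and our controls do not tell us which change matters. Suppose MIR2 recognizes CD86 mainly through a juxtamembrane feature and merely needs a helix that can lie alongside its own. A new side chain could obstruct that approach, alter the helix orientation or favor CD86 self-association, while MARCH1, binding differently, remains effective. Even leucine to valine does not prove a lost contact, since valine is beta-branched and changes packing close to the backbone. We could then find five resistant positions even though a plain leucine-rich or alanine-rich helix lacking all five native residues remains fully sensitive.

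We do not know that this is the mechanism, and a true contact surface is also plausible, especially if the positions share a helical face. Yet obstructing substitutions would cluster on a face too. Because we keep the flanks unchanged, any recognition site there would persist throughout the series. If we also fixed the five residues, we might get hundreds of sensitive variants and declare a minimal motif that was never needed. Neither wild-type nor ligase-free controls would expose the mistake, and we have no second synthesis.

We therefore cannot predict resistance for variants lacking all five, and the risk of building in a false motif is serious enough that we should hold none fixed across the series. We should use the 400 to compare all 32 native-or-replaced combinations in several different hydrophobic backgrounds, with replacements other than just the pilot hits, scoring each against its own ligase-free surface level.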